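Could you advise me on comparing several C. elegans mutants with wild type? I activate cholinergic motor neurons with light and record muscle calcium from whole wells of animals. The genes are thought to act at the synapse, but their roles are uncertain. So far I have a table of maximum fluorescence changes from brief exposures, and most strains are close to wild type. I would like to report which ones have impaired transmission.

Keep all the strains under consideration for now. An animal that barely loads or primes its vesicles can still produce a full-sized calcium peak, probably through increased muscle excitability. Its defect emerges when release has to be maintained.

1. Record a baseline and then illuminate for about 120 seconds, using roughly 1,000 animals per well and three or more independent replicates.
2. Remove the fluorescence offset caused by blue light, and verify that animals grown without retinal do not respond.
3. Divide every baseline-subtracted trace by its own maximum.
4. Subtract the normalised wild-type curve from each mutant curve. Early fatigue gives negative values from roughly 20–25 seconds onward.
5. Average each normalised trace over a late interval, initially 90–120 seconds. Settle the interval using pilot controls before comparing strains.

Report that average alongside amplitude and time to peak, because receptor or synaptotagmin defects can instead give smaller responses. These patterns come from few alleles and the score is unvalidated, so test it on fresh controls. Assigning a mechanism will take independent evidence, such as electrophysiology.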